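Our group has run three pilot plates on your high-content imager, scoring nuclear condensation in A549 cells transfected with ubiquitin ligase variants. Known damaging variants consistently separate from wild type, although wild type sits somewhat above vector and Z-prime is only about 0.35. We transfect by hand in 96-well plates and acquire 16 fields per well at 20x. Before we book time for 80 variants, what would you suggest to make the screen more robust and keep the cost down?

I'd run one more optimization plate, then book. A Z-prime of 0.35 is workable with replicates, and some wild-type toxicity is common with overexpression. Just make sure you calculate it between wild type and a damaging variant.

The biggest gain is usually scoring only transfected cells. If you aren't already, co-transfect H2B-GFP and compare variants within a matched intensity range. On that plate, try 25, 50 and 100 ng of construct with total DNA constant, since less may bring wild type closer to vector. Use master mixes and a multichannel pipette, and add fixative directly to the medium so dying cells aren't washed away.

To cut imaging time, try four fields at 10x, which cover the same area as sixteen at 20x and usually resolve condensation well. Aim for at least 500 transfected cells per well. If separation suffers, subsample your pilot images to find how few 20x fields you need.

For the screen, use the inner 60 wells, with 40 variants and six or seven wells each of vector, wild type and a damaging control. Three independent runs then take six plates. Shuffle positions between runs, normalize to each plate's controls, and image the fixed plates in one booking. Retest hits and borderline calls with fresh DNA, and check expression before calling any variant benign.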